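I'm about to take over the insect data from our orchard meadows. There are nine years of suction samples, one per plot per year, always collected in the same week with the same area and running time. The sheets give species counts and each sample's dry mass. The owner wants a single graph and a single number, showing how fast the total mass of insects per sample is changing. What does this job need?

If I were assigning change to lost and gained species, chance absences would masquerade as turnover, and I'd want random halves of each sample as a baseline. But the owner only wants total mass. Effort is constant, I'm subtracting no null, and ordinary sampling scatter goes into the regression's error. Whole samples will do. I'll regress dry mass on year, logging it if appropriate, with random effects for plot and year. Then I'll send the graph and the annual rate of change with its confidence interval.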